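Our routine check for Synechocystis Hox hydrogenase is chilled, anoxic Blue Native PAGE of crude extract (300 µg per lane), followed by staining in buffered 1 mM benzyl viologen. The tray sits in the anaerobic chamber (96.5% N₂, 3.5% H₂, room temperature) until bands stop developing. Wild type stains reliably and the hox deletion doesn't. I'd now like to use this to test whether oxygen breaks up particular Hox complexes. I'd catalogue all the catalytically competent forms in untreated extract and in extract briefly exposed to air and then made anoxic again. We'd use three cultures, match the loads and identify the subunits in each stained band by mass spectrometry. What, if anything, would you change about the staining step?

I need every competent form to give a visible band, including scarce ones and those recovering from air. The wild type and deletion establish that the stain detects Hox specifically, but not that it detects all of it. Matched loads and mass spectrometry won't help with a band that never appears.

Could subcomplexes be missed for lacking the diaphorase? Viologen can take electrons from the hydrogenase module, so I don't expect that. Lingering oxygen should be dealt with by the return to anoxia and the chamber.

The hydrogen is there because it is the chamber gas, yet it is also my substrate. At 3.5%, I get only about 27 µM in solution, against 1 mM dye. Assuming pH 7, the hydrogen couple sits near −370 mV, barely below benzyl viologen at roughly −360 mV. So both supply and driving force are slim. A strong band can colour anyway, while a weak one may never outrun diffusion of the reduced dye. When development stops, that could reflect a balance of production and loss, or an approach to equilibrium, so waiting doesn't guarantee completeness.

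Would that affect both extracts equally? Probably not. Air-inactivated Hox needs reductive reactivation, which I'd expect to be slower under these marginal conditions. An intact complex could stay blank and look as though oxygen had broken it up, or a weakly active fragment could go unseen. Either would change my answer. Pure hydrogen gives nearly thirty times the substrate and about 43 mV more driving force.

I'll therefore stain in a sealed vessel under 100% H₂, using hydrogen-saturated buffer and handling the gas outside the chamber. I'll run the deletion alongside to check that any new bands are Hox-dependent, and photograph treated and untreated lanes together over time so that slow recovery isn't scored as loss.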